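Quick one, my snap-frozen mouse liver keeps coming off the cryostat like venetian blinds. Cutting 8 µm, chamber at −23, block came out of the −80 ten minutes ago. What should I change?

Warm it up, as the block is almost certainly too cold and liver chatters when brittle. Set the chamber to about −15 °C, along with the specimen head if it has its own control, and let the block equilibrate for 30 minutes. Staying at 8 µm is fine. For a quick check, hold a gloved thumb on the block face for a few seconds, with the wheel locked and blade guarded. If the next section or two improve, it is temperature. Cut slowly and evenly, and go a degree or two colder if sections start to bunch or stick.

If warming makes no difference, something is probably vibrating. Tighten the blade, holder and chuck, check that the block is firmly bonded with OCT, and move to a fresh stretch of blade. Only then try adjusting the clearance angle, a degree at a time.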